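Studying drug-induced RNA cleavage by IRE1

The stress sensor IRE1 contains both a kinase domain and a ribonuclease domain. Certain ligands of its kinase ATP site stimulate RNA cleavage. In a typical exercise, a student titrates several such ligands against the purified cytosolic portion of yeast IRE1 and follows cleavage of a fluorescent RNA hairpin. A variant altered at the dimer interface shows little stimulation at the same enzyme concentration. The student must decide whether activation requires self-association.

The decision depends first on whether each ligand occupies the variant. Interfaces and ATP pockets can be conformationally coupled, so a substitution may reduce affinity along with self-association. This occurs in BRAF for some inhibitors, but its extent in IRE1 must be measured.

Determine the Kd of a fluorescent ATP-site tracer for each protein. Displace it with every ligand in turn and calculate Ki = IC50 / (1 + [tracer]/tracer Kd), keeping protein dilute enough to avoid ligand depletion. Normal binding of one ligand does not validate another.

Where Ki rises, extend the cleavage titration in proportion. Measure self-association over that range under the cleavage conditions. Compare absolute rates and the variant-to-wild-type ratios of Ki, association EC50 and cleavage EC50.

Lost stimulation supports a requirement when self-association is abolished and binding is either unchanged or demonstrably saturating for both proteins. With lower occupancy, the loss is confounded. Stimulation accompanied by residual dimers settles nothing. When no variant satisfies both conditions, the requirement is reported as undetermined.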